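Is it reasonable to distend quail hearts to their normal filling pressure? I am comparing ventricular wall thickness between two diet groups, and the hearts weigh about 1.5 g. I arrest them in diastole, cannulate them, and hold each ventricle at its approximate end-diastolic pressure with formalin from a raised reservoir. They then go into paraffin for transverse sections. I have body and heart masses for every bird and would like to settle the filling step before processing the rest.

Yes, carry on with your usual pressures.

Physiological filling becomes a hazard when a small bird heart is filled with a cryo-embedding medium such as O.C.T. and frozen whole. Even one predicted stroke volume can then split the right ventricular wall, probably because the watery medium expands while the wall stiffens. Such hearts are given only half a predicted stroke volume per ventricle.

Yours are fixed in formalin and embedded in paraffin, so nothing freezes inside them. Cutting back the fill would only leave the chambers less distended and the walls thicker than you intended.

Keep each ventricle's reservoir height and fixation time the same for both diets, and check the cannulas for leaks. Process the groups together, since paraffin processing shrinks tissue. Cut perpendicular to the long axis, because slanted sections exaggerate thickness, and choose the same anatomical level in every heart. Average several readings along each free wall, account for heart size, and report the results as thicknesses of fixed tissue at the stated pressures.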